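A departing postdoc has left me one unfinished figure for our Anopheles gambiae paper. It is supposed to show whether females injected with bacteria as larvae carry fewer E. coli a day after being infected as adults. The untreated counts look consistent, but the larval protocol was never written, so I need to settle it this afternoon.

The larvae should get live E. coli. Heating it would spare me carryover but probably cost me the entire effect, which should be a drop of half or more. I'll inject about 34,000 tetracycline-sensitive cells, challenge adults with a resistant strain, and count on tetracycline. Apparently the stimulus has to remain through pupation. Since that is far from settled, I'll compare undegradable microspheres with heat-killed cells, beside fresh LB and untreated controls. If unchallenged females still carry the larval bacteria, the legend will read "transstadial immune activation."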